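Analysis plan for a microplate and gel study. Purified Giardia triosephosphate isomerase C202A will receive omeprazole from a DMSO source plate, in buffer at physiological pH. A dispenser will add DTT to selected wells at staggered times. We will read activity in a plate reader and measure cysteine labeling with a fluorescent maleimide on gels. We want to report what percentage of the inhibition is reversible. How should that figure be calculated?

Recovery will be calculated against each well's activity at the moment DTT is added. We expect it to be about zero, because DTT arrests this enzyme's inactivation by unacidified omeprazole without restoring activity or thiols. Simply comparing final readings with and without DTT would mislead us, since wells without it keep declining and prevented loss would be scored as recovery.

1. Each plate will carry drug plus DTT, drug alone, solvent plus DTT and solvent alone. Activities will be expressed as fractions of the corresponding solvent control at the same time.

2. DTT will be dispensed to 5 mM when about 75%, 50% and 20% of activity remains. A sample assayed immediately beforehand will define the baseline, B. Later samples will give the activity A.

3. Percentage reversal will be 100 × (A − B)/(1 − B). A well that starts and finishes at 0.5 therefore scores zero, however far its DTT-free neighbor falls. Only an increase beyond replicate scatter will count.

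4. Gel samples will be taken before and after 15 minutes with 5 mM DTT. They will be spun clear and desalted, since DTT consumes maleimide, and then labeled in SDS. Band fluorescence will be divided by protein loading and compared with identically processed drug-free enzyme. We will check selected samples with 1 mM Ellman's reagent in 5% SDS.

5. Where activity fails to rise, reduction will be repeated with and without denaturant before desalting and labeling. Signal regained under both conditions will point to a departed adduct and lasting damage. Signal regained only after unfolding will point to a buried disulfide. Signal missing under both will favor a non-disulfide bond of undetermined type.

Conditions that regain both activity and thiol signal will be classed as reversible. Those that regain neither will be reported as halted and still modified.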